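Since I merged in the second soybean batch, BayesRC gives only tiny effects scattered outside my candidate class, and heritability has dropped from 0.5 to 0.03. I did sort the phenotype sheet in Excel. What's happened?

Most likely the sort has separated your phenotypes from their genotypes. Shuffled records give exactly this combination of almost no heritability and tiny scattered effects. Either only some columns were sorted, so values now sit beside the wrong IDs, or the whole sheet was sorted and no longer follows the genotype order. BayesRC programs generally match by row position, so you'd get no warning.

Go back to the original, unsorted phenotype files and join them to the merged .fam file by ID in R or Python, keeping the .fam order. Sorting the damaged sheet again won't repair a partial sort. Check for duplicates, unmatched IDs and names that Excel has turned into dates or stripped of leading zeros. PLINK can also reorder samples during a merge, so always use the merged file as your reference.

The quickest test is GBLUP on just the first batch, taken from the merged files. If heritability is still near zero, those records were damaged in the sort or merge. If it returns to 0.5, test the second batch alone, as the mismatch may be confined there. If the sheet includes flower or pubescence colour, map that too, since aligned data should give a strong peak at W1 or T.

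If each batch works alone but they fail together, look next at the phenotypes by batch. Different units or a large trial effect can swamp the genetic variance, so harmonise the units and adjust for trial, using shared checks if you have them. Make sure missing codes such as -9 or 0 aren't being read as measurements.

Failing that, plot allele frequencies in one batch against the other to reveal flipped coding, and merge again using shared SNPs with the same assembly and reference alleles. Leave the priors and candidate class alone, and rerun BayesRC once GBLUP gives a sensible heritability.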